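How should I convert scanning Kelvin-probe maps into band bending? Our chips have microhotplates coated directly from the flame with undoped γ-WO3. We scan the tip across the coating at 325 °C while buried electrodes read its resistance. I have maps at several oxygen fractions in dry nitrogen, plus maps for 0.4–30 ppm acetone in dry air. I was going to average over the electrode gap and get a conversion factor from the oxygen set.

That customary conversion assumes oxygen changes only the band bending, which dry gas does not guarantee. Hot, flame-made, undoped γ-WO3 can give a resistance versus work function curve that turns back on itself. Scanning and averaging won't repair that. One unproven explanation is that oxygen molecules adsorb and alter the surface dipoles.

Evidence for this behavior is sparse, so check your own chips. Verify the rig with an SnO2 coating, then graph your averaged φ and your R against oxygen fraction. You need reversible increases in both, plus a straight plot of ln R against φ. Otherwise, show those points without a fit.

Next, fit the acetone averages alone to ln(R/R_air) = Δφ/(mkT), with kT about 52 meV. They can form a good line even when oxygen doesn't, and that slope then tells you more about transduction. Finding m around one fits depletion control, although it can't exclude dipole changes. Without a validated reference, quote band bending, m_ref·kT·ln(R/R_air), as a range over plausible m_ref values.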